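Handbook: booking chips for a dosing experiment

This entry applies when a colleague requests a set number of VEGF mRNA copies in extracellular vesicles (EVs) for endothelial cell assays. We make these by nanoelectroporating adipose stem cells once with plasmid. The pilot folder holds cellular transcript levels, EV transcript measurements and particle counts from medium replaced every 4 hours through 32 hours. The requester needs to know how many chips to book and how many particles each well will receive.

1. Fix the collection window from the EV transcript and particle data before calculating any chip numbers. For each interval, list copies, M, and particles, N, per chip. Starting at poration, calculate ΣM and ΣM/ΣN for every stopping time, and stop where further medium adds many particles but few copies. EV mRNA can peak at about 8 hours, before release peaks at about 12, and then fall steeply. Discarding early medium therefore wastes chips, while collecting too long raises the particle dose.

2. Leave cellular expression out of the yield estimate. It can stay high well after loading has dropped, so it would suggest productive hours that you do not have.

3. Verify how the pilot was measured. It should use small EVs isolated by size exclusion, DNase-treated RNA and synthetic mRNA standards. Consult the controls lacking reverse transcriptase before blaming an early peak on plasmid. Check untreated and buffer-porated cultures too, because pulses alone increase particle release.

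4. Calculate chips as total copies required divided by ΣM per chip. Round up and allow for variation between runs. Do not multiply the best interval's rate by the collection time, because that rate does not last.

5. Calculate particles per well as copies per well divided by ΣM/ΣN. Match control wells with EVs from buffer-porated cells, since vesicles can have effects of their own. If the particle dose is too high, repeat both calculations with a stop at 8–12 hours.

6. Test the pool for full-length mRNA and VEGF production in recipient cells, because a short PCR product can also come from fragments.

7. Record the window on the booking. Hours 0–16 are a reasonable provisional entry, but support for that range is limited to one cell type and device. Repeat the pilot whenever the cells, cargo or pulse settings change.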